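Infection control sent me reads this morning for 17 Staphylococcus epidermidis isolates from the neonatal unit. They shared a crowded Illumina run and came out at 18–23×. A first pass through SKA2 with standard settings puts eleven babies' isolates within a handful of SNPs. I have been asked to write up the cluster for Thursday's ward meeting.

I can't call this a cluster yet. SKA2 normally discards k-mers seen fewer than five times, and at this depth plenty of real ones fall short once read ends and quality filtering have taken their share. A site absent from either isolate contributes no difference. More than half the SNPs could be gone from an alignment, which would make these isolates look alike.

My first job is to run `ska cov` at the k used for the build, starting with the 18× samples. I'll look at its suggested cutoff and at the dip between the error peak and the genomic peak, favouring the dip for sensitivity. I expect about 3. Then I'll repeat `ska build` from the FASTQs with that `--min-count`.

Totals from `ska nk` should approach the genome size. Too few would suggest continuing dropout, and too many would suggest errors or contamination.

Simply scaling up the old distances won't do, since the expected loss rests on simulation and our pairs may behave differently. I'll recalculate them at several thresholds and give the ward the depth and cutoff. If membership keeps shifting, I'll request deeper sequencing.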